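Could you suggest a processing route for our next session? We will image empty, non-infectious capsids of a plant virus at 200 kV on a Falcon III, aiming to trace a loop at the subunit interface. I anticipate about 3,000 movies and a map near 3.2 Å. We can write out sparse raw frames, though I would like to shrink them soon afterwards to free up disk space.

Most people would reduce each electron to a centroid coordinate and delete the frames. At 200 kV on this camera, however, centroids lose fine detail for events of five pixels and up, and a coordinate list discards the shapes you need to do better.

Instead, apply the gain reference, threshold, and collect touching pixels into events. Keep sub-pixel centroids for events of up to four pixels. Divide the single count of each bigger event equally over its footprint, so that an eight-pixel event gives each pixel one eighth. Use these movies for motion correction and all later stages.

Expect around 10% more signal-to-noise at half Nyquist. The resolution will move only a little, about 0.1 Å or less, because fresh processing adds little for a large capsid.

Should storage force you to keep single points, record the brightest pixel of each large event and flag it for separate weighting. That is a fallback, though. Since you can write raw frames, hold on to them until the evenly spread movies are safely made.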